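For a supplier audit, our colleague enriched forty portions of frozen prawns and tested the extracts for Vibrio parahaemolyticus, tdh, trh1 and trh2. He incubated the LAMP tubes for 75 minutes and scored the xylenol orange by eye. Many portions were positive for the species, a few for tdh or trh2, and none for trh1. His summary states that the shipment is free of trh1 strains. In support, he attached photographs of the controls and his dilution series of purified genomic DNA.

The attachments show that the primers work on clean template, which leaves their behaviour in prawn extract untested. Xylenol orange goes yellow only after the pH falls from roughly 8.5 to under 6.7. One primer set can amplify too weakly in extract to get there, even while the others perform normally.

He should first replace his claim with "not detected by colour, unconfirmed". He should then run qPCR or buffered LAMP for every colour-negative gene in the species-positive extracts. That includes tdh and trh2, since neither has been validated in prawns.

Before the next audit, he should do the following for each gene.

1. Spike target-free prawn portions in replicate with a tenfold series spanning 1 to 10,000 CFU, and process them exactly like audit samples.
2. Score the colour, load the finished reactions on a gel in a separate room, and run the independent assay on the same extracts. A ladder without yellow reveals product that the dye missed. A signal confined to the independent assay points to weaker amplification, which is why an empty gel lane is less conclusive.
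3. Flag the gene if colour requires a higher inoculum. Slow sets deserve particular attention. A missing loop primer might contribute, although that explanation is untested.
4. If it is flagged, try 90 minutes and compare dye concentrations from 0.03 to 0.12 mM on weak positives, because excess dye can mask them. Validate any change and check that negative controls remain negative.
5. Calculate sensitivity as the number of qPCR-positive samples that also turn yellow divided by all qPCR-positive samples. Attach a confidence interval, since a nonsignificant difference with few positives does not show that the methods are equal.

Evidence for large losses is narrow, so he should not assume any particular gap. Genes that keep pace with the reference in prawns will need no further routine confirmation.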